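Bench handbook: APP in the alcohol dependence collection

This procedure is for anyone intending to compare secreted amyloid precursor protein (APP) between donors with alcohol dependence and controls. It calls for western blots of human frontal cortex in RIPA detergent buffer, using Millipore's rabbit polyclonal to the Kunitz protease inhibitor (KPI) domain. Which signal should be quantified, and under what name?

1. Keep the bands apart. In frontal cortex detergent extracts, this antibody marks an unidentified protein near 100 kDa, which summing would add to the 120 kDa APP band.
2. Run two extracts at 30 μg per lane on a 7.5% SDS gel. Image anti-KPI (1:500) and IBL mouse anti-sAPPα (1:100) in separate channels. Probe neighboring lanes separately with IBL anti-sAPPβ (1:100), because it is also from rabbit.
3. Match KPI signal to the upper bands of these cleavage-specific antibodies, since their lower bands lack KPI.
4. Report aligned signal as pooled KPI-containing APP. Measure the unmatched band separately, and give both results if including it changes the conclusion.
5. Probe another lane for APP's intracellular C-terminus, because full-length APP can also carry KPI. An unmarked upper band, with a working full-length control, is mostly cleaved APP.
6. Cleavage does not prove release, so to enrich secreted forms, first try a detergent-free, high-speed supernatant and repeat step 5.

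A trainee asks, "How much can I trust all this, and what if the C-terminal antibody keeps lighting up the band?" Alignment separates out the extra band in these extracts, but the supernatant is an unproven way to remove full-length APP. Whenever the upper band is marked, switch to the two IBL antibodies, quantify both bands from each, and report sAPPα and sAPPβ.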